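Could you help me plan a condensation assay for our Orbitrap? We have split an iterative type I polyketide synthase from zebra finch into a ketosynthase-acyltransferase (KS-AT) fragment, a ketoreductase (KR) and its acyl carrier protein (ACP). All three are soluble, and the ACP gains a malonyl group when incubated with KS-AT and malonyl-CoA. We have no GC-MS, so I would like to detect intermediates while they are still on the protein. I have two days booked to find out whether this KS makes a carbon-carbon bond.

Get some *E. coli* holo-ACP before your booking, and run it beside the finch ACP from the first injection. An excised carrier can accept malonyl normally yet give no product with its own active KS, whatever the detector. New linkers or longer incubations may not help, while a naturally free-standing carrier can. This rescue rests on one bird enzyme and its mechanism is unproven, so test both.

1. Check both carriers for phosphopantetheinylation by intact mass, and match their holo concentrations.
2. Verify malonyl loading of each, with a no-AT control for self-loading, and verify acetyl priming of the KS. If necessary, prepare acetyl-ACP and malonyl-ACP from apo-ACP, the matching acyl-CoA and Sfp.
3. For each carrier, mix 100 µM ACP, 5 µM KS-AT, 5 µM KR, 50 µM each of acetyl-CoA and malonyl-CoA, and 4 mM NADPH. Use 50 mM phosphate, pH 7.5, with 1 mM DTT and 10% glycerol.
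4. Set up controls without KS-AT and with cerulenin. Include a KS active-site cysteine-to-alanine mutant to expose contaminating host synthases.
5. Incubate 50 µL for three hours at room temperature, quench with acid and desalt.
6. Look for 3-hydroxybutyryl-ACP by high-resolution phosphopantetheine ejection. Malonyl and hydroxybutyryl groups both add about 86 Da, so nominal mass cannot distinguish them.

KS-dependent product on either carrier demonstrates one condensation, though not the native rate or final product. If it appears only on the bacterial carrier, your KS is competent and the excised ACP is implicated.

If both are blank, you cannot yet call the KS inactive. Check that the KR reduces each acetoacetyl-ACP, and consider a construct with the ACP still tethered. Try the intact synthase too, because the KS fragment itself may engage carriers poorly.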